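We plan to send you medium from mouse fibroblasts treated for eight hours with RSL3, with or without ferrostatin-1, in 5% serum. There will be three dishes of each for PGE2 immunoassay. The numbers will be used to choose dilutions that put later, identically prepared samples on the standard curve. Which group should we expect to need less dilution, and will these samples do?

A comparison with and without an inhibitor often invites a mistake: the drug affects two sources of the signal, and the whole difference is attributed to one. Ferrostatin-1 can reduce prostaglandin release even in healthy fibroblasts, possibly by limiting lipid peroxides, so such a difference can exaggerate the role of ferroptosis.

That suppression may well occur in your dishes. It only misleads someone who is explaining the difference, though, and you are choosing dilutions. A given concentration needs the same dilution however it came about, including any PGE2 supplied by the medium.

Expect the ferrostatin-1 samples to contain less PGE2 and probably to need less dilution. Send the two groups as planned. We'll assay a dilution series of each and recommend whichever factor lands near the middle of the curve.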